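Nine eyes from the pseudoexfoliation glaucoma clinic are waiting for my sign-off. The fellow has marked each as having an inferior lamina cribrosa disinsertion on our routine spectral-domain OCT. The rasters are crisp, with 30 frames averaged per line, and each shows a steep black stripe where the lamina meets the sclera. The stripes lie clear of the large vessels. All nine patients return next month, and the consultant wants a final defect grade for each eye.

The fellow has dealt with noise and obvious shadows, but that leaves scleral birefringence. Collagen changes the polarization of the returning light, and our scanner sees only the part that matches its reference. Sound tissue could give exactly this stripe in all 30 frames, on adjacent lines, and en face. What I need to know is whether the stripe is still there when both polarizations count.

First, I will book next month's visits on a machine with polarization-diversity detection, checking the specification because "swept-source" alone tells me nothing about that. I want a dense volume per eye, balanced reference powers, and the complex data from both orthogonal channels, E1 and E2.

Next, I will make two reconstructions. Adding before squaring, |E1 + E2|², imitates our clinic scanner. Squaring before adding, |E1|² + |E2|², removes the polarization dependence.

Should shadows obscure the insertion, both get converted with μ = ln(1 + I/S)/(2Δ), taking I as the pixel's linear intensity, S as the total intensity underneath it, and Δ as the axial pixel spacing. These attenuation images help with shadows but cannot cure a birefringence stripe.

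Then I will hunt down the fellow's stripe in the imitation image. Until I have it, a normal-looking insertion might only mean that I am in the wrong place. Holding that slice fixed, I will switch reconstructions. If the stripe fills, I grade it as artifact. If it stays and no shadow explains it, I accept it as evidence of disinsertion. Finally, I will compare the two en face views.

I expect most to stand, though the evidence is sparse and instruments may differ. For anyone we cannot rescan, I will record our device and write, "Peripheral hyporeflective gap, suspected focal defect; birefringence artifact not excluded." Those eyes stay separate from any central holes, and I will check whether our summary changes if some are really intact.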